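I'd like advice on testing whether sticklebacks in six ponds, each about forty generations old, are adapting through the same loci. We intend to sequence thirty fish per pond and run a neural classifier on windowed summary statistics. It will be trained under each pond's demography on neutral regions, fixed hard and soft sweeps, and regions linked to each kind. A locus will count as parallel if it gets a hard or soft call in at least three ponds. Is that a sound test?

Forty generations leaves many favored alleles short of fixation. Fixation-trained networks call most partial hard sweeps linked in mosquito simulations, and the same error here would hide parallelism.

Not every group gets that result, so feed your classifier centered stickleback sweeps halted at frequencies of 0.3, 0.6 and 0.9, alongside completed and neutral cases. Frequent mislabeling, whatever produces it, is grounds to add partial hard and partial soft classes, each with a linked partner. If the retrained model recovers more held-out sweeps and the controls barely suffer, let partial calls count toward your three ponds.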